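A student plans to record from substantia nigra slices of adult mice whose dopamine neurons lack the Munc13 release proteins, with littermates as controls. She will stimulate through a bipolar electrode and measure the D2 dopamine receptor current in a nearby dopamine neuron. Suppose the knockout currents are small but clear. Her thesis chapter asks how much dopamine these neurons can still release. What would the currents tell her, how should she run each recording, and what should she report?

**1. How does the current arise, and what would it tell her?**

The electrode excites nearby cells and axons, and released transmitter activates D2 receptors on the recorded neuron. Amplitude alone doesn't identify the source. In nigral slices from these knockouts, the α2 adrenergic agonist UK14,304 reversibly removes about half of the current, compared with about a sixth in controls. A simple knockout-to-control ratio conceals that difference. The drug probably suppresses norepinephrine axons recruited by the electrode, in which case the ratio overstates release from dopamine neurons, although it could instead inhibit those neurons directly.

**2. How should she run each recording?**

She should test several cells of both genotypes, allowing about 16 extra minutes each.

With AMPA, NMDA, GABA-A and GABA-B receptors blocked, she holds the neuron at −55 mV and delivers five pulses at 40 Hz and 250 µA once per minute. She averages three stable baseline peaks, applies 1 µM UK14,304 for eight minutes, and averages three steady peaks. She then switches to the α2 antagonist idazoxan at 1 µM for eight minutes and averages three more.

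If nothing drops, she keeps the simple ratio. A drop without recovery suggests a deteriorating recording and calls for a vehicle control. A drop that reverses is the α2-sensitive component.

**3. What should she report?**

Given a reversible drop, she reports baseline and drug-resistant amplitudes for each genotype. The first summary to try is 100 × mean knockout amplitude / mean control amplitude, both in UK14,304, averaging within mice first and bootstrapping mice for confidence intervals. It belongs beside the baseline ratio, since it is unproven as a better measure of release.

To credit norepinephrine axons, she would have to show that removing them abolishes the drug effect, or at least that the drug spares currents evoked selectively from dopamine neurons. For this chapter, she should present both amplitudes and call their difference α2-sensitive.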